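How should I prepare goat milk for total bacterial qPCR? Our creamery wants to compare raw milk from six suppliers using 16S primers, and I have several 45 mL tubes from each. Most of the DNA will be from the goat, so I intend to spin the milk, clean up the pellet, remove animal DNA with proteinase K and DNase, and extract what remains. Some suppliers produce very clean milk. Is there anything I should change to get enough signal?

**Best answer:** Put EDTA in the milk before it reaches the centrifuge. Otherwise casein packs around the cells as a clot, which probably hampers proteinase K. A quick EDTA treatment of that clot is no substitute, even if the amount looks sufficient. With cow's milk and your type of host depletion, expect it to cost nearly two cycles, or three- to fourfold in signal.

1. Mix each 45 mL with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE.
2. Centrifuge at 13,000 × g for 20 minutes at 4 °C. The pellet should be free of clots.
3. Remove the fat and all but 1 mL of liquid, resuspend, and spin for one minute at 16,000 × g.
4. Take the pellet, in 100 µL, into host depletion and extraction.

Goat milk is also rich in casein, but the evidence is limited and comes from cows. Try both orders on replicate portions of one milk, with blanks, and then use a single order for all six suppliers.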